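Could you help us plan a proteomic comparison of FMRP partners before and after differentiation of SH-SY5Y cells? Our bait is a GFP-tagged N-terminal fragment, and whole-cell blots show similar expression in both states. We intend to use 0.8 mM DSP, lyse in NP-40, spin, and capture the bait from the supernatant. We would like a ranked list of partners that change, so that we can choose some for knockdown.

Settle the DSP dose first. At 0.8 mM, most bait may pellet, probably as crosslinked networks, so you would rank partners of the leftovers. Modest dilutions can miss the soluble window.

Start near 10 µM for 30 minutes at room temperature. That figure has limited support, so test zero and 0.5–100 µM in both cell states. Take the highest shared dose that raises neither the bait's nor a known partner's pellet-to-supernatant ratio. Confirm crosslinking and bait enrichment, then rank changes using at least three replicates with identically treated bait-free controls.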